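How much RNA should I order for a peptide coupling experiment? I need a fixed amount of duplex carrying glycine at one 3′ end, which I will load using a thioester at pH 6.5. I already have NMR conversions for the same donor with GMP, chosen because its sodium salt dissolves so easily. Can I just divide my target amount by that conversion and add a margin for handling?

Repeat the pilot with plain guanosine before you calculate anything. Your RNA's last residue is attached through a phosphodiester, and those react much like nucleosides. GMP is a monoester and is considerably less reactive, most likely because its greater charge makes the diol harder to deprotonate. You would probably order far too much.

Handle the poor solubility by working at 2 mM guanosine. Add 200 mM thioester with a free amine in 0.5–1 M MES, pH 6.5, and monitor for a day or longer at room temperature. From the H1′ peaks, take (2′-ester + 3′-ester + bis-ester) divided by all guanosine species. The free 5′-OH contributes very little. Not every lab sees the same behaviour, so put a matched GMP sample next to it.

Use that fraction for a provisional budget, then measure loading on a little labelled duplex using a cold denaturing gel near pH 5. A version whose labelled strand ends in 3′-phosphate should show almost nothing. Divide your target by the duplex yield and add your handling margin.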